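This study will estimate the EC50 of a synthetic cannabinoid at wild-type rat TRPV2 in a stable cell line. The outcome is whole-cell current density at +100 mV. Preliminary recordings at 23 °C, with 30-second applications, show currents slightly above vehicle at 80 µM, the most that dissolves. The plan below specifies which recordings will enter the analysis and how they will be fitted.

Eligible cells will have received one agonist-free heat ramp to about 60 °C, followed by the entire concentration series at a constant, subthreshold 42 °C. Both are required: priming enlarges responses, but without continued warmth they may develop too slowly to reach steady state, distorting the curve.

We will subtract the primed 42 °C baseline and fit only plateau currents to I = Imax/[1 + (EC50/c)^h], with concentration c and Hill coefficient h. The estimate will apply only to these conditions. A curve still climbing steeply at 80 µM will be declared unresolved.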